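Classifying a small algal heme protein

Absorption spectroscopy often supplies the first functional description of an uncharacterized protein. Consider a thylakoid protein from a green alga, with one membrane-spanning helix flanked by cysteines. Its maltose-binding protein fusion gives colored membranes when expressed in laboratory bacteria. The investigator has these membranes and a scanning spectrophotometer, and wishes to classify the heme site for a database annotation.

Classification requires spectra in at least two detergents. A mild, optically clear detergent may keep the protein soluble and colored while detaching a cysteine from the iron. The resulting spectrum looks respectable but undercounts the ligands.

Begin with freshly prepared Triton X-100, at 1% for extraction and 0.1% throughout amylose purification. Process an equal portion in dodecyl maltoside at 2% and 0.2%, respectively, using a tag engineered for stronger amylose binding. Measure each against its own buffer, and determine protein by a detergent-compatible assay.

For ferric heme, maxima near 370 and 450 nm suggest two thiolates, while maxima near 360 and 421 nm suggest thiolate and nitrogen ligation. A solitary maximum at 370–385 nm suggests one thiolate or free hemin, so gel filtration should verify binding.

Where the preparations differ, test cysteine mutants in the one retaining six-coordinate heme, and seek confirmation by electron paramagnetic resonance. Too little evidence exists to prefer Triton universally. The annotation should give both observations and state that coordination in the thylakoid remains undetermined.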